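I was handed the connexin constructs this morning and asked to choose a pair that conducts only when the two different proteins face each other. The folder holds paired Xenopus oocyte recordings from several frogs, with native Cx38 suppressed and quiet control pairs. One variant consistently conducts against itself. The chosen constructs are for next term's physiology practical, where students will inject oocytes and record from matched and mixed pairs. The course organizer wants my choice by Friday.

Can I reject that variant on these records alone? I would hesitate if it were headed for mice or mammalian cultures, since self-coupling in oocytes can be undetectable there, and I would let mammalian tests decide. But the students will use oocytes. These records come from the very system in which the protein has to work, so the variant is out. A clean result in HEK cells would do nothing to stop it conducting on the teaching rigs.

For the others, I will divide junctional current by the voltage difference to get conductance, then compare each matched and mixed combination with controls from the same frog. I want both matched combinations at background and a mixed combination large enough for beginners to see easily. A strong mixed signal will also reassure me that both proteins reach the surface.

I will check that this pattern holds across frogs at the RNA doses and pairing times the class will use. If no pair qualifies, I will tell the organizer that we need different or redesigned constructs.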